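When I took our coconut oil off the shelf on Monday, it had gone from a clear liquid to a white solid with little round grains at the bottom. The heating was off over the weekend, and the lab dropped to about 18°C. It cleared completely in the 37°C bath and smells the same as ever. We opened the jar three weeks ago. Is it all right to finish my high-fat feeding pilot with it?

Yes, it's fine to use. Coconut oil melts at around 24°C, so it normally turns solid and white at 18°C. The round grains are fat crystals that grew as it cooled slowly, and clearing completely with no change in smell is just what good oil should do.

Melt and mix the whole jar before measuring, then stir the oil into warm food as usual. If your flies were also out in the lab that weekend, note the dip in temperature, since it will have slowed their development.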